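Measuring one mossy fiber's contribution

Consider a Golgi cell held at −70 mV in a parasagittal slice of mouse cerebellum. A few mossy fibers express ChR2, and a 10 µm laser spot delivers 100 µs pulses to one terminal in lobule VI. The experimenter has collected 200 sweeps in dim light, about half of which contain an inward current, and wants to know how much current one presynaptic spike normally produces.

A weakly illuminated terminal may release only about one vesicle, giving delayed, variably timed currents around 40% of unitary size. Averaging these sweeps could therefore understate the connection.

Construct a recruitment curve for each terminal by plotting success amplitude, failures, latency and jitter against pulse energy. Read the unitary current where amplitude and failure rate first flatten and latency is short and consistent. Selectivity should come from the small spot, verified by displacing it, instead of from dim light. Because findings vary among laboratories, test for this amplitude growth in each new preparation.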